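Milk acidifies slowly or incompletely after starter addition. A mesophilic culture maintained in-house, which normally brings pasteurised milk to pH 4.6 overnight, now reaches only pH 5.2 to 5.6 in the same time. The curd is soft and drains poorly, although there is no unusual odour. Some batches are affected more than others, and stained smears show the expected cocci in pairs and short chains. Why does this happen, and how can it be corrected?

The likeliest cause is bacteriophage infection of the starter. Phages build up in whey and on equipment when one culture is propagated repeatedly, then kill sensitive strains during fermentation. Severity varies with the phage load, and the survivors look normal in smears. Replace the culture with a fresh commercial starter of a different phage sensitivity group, preferably added directly to the vat, and rotate between two or three. Clean equipment thoroughly before disinfecting with peracetic acid or hypochlorite, and handle starters away from whey.

Antibiotic or sanitiser residues are the next possibility, especially if failures follow particular milk deliveries or cleaning cycles. Pasteurisation does not reliably destroy antibiotics, so screen the milk with a residue kit, reject positive lots and drain equipment fully.

The culture may also have weakened through repeated transfer or prolonged holding in acid, since lactococci can lose the plasmids needed to use lactose and casein. Cells lacking the proteinase live on peptides released by the rest and can slow the whole culture as their share rises. This usually causes a steadier decline and is corrected by returning to an early frozen stock. Overnight cooling can give similar symptoms, so log the temperature and keep it near 22 to 25°C.

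One small test separates these causes. Inoculate the suspect milk and reconstituted antibiotic-free skim milk with 2% house starter, and repeat with a fresh, unrelated starter. Prepare two more skim milk tubes with house starter, adding 1% whey from a slow batch, filtered at 0.45 µm, to one and the same filtrate, boiled for 15 minutes, to the other. Compare pH after six hours at 30°C.

If the unboiled filtrate leaves the pH at least 0.2 units higher than the boiled, phage is likely. If both starters are slow only in the suspect milk, look for residues. If the house starter is slow everywhere, it is weakened or already infected and needs replacing either way. Proteinase-negative cells do not always slow a starter, so before blaming them, check that 0.2% casein hydrolysate restores acidification.

Discard batches that stall overnight, because slow acidification can allow Staphylococcus aureus to grow and produce toxin without any odour.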